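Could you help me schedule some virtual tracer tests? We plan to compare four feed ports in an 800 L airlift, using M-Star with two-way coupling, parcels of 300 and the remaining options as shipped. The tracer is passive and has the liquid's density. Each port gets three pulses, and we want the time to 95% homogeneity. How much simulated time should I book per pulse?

People often worry about a feed plume sinking, but your tracer has no density difference to make it do so.

Your timetable does depend on another simplification, which is that the source of motion has been condensed into fewer, larger units. Whenever a model does that, some rule decides how much force each unit returns to its surroundings. If force grows more slowly than membership, the model is underpowered, and processes carried by the flow take too long.

In your airlift the bubbles do all the stirring. A parcel of N exerts N^n times a single bubble's force, and M-Star has shipped with n = 0.5, making 300 count as about 17. Expect circulation near a third of what individual tracking gives. You would book too much time and report sluggish mixing, perhaps rejecting an adequate port. Because slow circulation holds gas longer, kLa would remain plausible and even rise somewhat.

Check that third-law coupling exponent before booking, and set it to 1. That brings back the velocity at your scale, although it can be unstable in industrial reactors. Use parcels of 50 if you can, since 300 can leave kLa more than a tenth low even with full coupling. Confirm averaged velocity, holdup and kLa against one single-bubble run, and inspect the surface and local gas fractions. Then follow one trial pulse from each port to homogeneity in the corrected flow, and book the rest from the slowest, with a margin.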